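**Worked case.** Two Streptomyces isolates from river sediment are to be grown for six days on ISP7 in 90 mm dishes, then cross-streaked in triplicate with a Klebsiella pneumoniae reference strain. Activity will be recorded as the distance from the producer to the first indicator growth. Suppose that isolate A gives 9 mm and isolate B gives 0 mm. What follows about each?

**Solution.** The measurement looks for an effect only where effects typically appear, so real cases located elsewhere are consistently missed. Fly geneticists risk this when they seek mutants by checking DNA only around the site that a mobile element has left. A line can look normal there yet lack the protein, possibly through damage farther away.

Here, inspection stops at the first growth. On ISP7, Klebsiella can grow next to Streptomyces and be inhibited at a distance, a sparsely documented and unexplained pattern. A appears active, but B could be discarded despite clearing a longer stretch.

B therefore cannot be called inactive from its gap. Apply the indicator evenly by swab at 0.5 McFarland, including on producer-free plates of the same medium and age. Provided those controls grow uniformly, classify every stretch of each test streak as normal, impaired or absent growth. Subtract start distance from end distance, totaling partial and complete inhibition separately. Reject B only if it matches the control throughout.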